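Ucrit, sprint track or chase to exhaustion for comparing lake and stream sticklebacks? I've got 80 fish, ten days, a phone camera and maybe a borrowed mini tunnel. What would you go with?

I'd go with Ucrit if you can secure the tunnel, because prolonged swimming bears most directly on life in a current. Eighty fish is too many to run singly in ten days, so aim for 20 per habitat.

1. Spend two days calibrating the flow and piloting spare fish. Check that the tunnel can exhaust your strongest swimmers. As a precaution, keep your largest fish's cross section (π × depth × width / 4) under 5% of the tunnel's. Even below the usual 10%, faster water around the body and cramped tail beats may penalise the stouter population, and blocking corrections may not fully compensate.
2. Test six fish a day for seven days, alternating habitats and keeping the last day spare. Fast them for 24 hours and use one temperature.
3. Settle each fish for 20 minutes at about 5 cm/s, then add 5 cm/s every five minutes until it stays on the rear screen for five seconds. Short steps raise the estimate, but the comparison remains fair.
4. Calculate Ucrit as the last completed speed plus the increment times the fraction of the final step swum. Record length and sex, and exclude gravid or visibly parasitised fish.

If the tunnel is too tight or isn't working by day two, switch to sprints, which also suit questions about predator escape and let you test all 80. Film from above at 240 frames per second if available, with a ruler in shallow water, and take the best of three rested runs.

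I'd only choose chasing to study recovery, since time to exhaustion depends heavily on the chaser.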